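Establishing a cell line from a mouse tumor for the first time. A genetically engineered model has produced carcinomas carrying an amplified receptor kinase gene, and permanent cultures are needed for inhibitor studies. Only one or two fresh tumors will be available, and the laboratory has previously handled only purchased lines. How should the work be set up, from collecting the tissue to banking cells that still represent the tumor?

I would start several cultures in parallel and preserve tissue as insurance, since plastic may select against the amplification. Practice on spare tissue first.

1. Collect viable tumor into cold medium and process within an hour. Snap freeze and fix reference pieces, and save normal tissue.
2. Slowly freeze fragments in 90% serum with 10% DMSO. With animal approval, implant others into syngeneic or immunodeficient mice for a renewable supply.
3. Mince to 1 mm and digest in 1 mg/mL collagenase with DNase for 30 to 60 minutes at 37°C, keeping small clusters.
4. Plate densely on collagen in DMEM/F12 with antibiotics, 2% serum, 5 µg/mL insulin and 10 µM Y-27632, with and without 10 ng/mL EGF, which can support cells independent of your kinase. Also start Matrigel organoids, which often succeed when monolayers fail. If the gene is Met, add its ligand HGF (250 ng/mL) from first plating, since cells may otherwise stall and look drug-insensitive. Not all Met-amplified lines need it, so compare growth and inhibitor response with and without it.
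5. Remove fibroblasts by brief trypsinization, and split 1:2 at about 80% confluence. Expect establishment to take two to six months.
6. Freeze vials from the earliest passages, keeping each tumor's cultures separate.
7. Compare copy number, receptor phosphorylation and epithelial markers with the original tumor, and test inhibitor sensitivity without Y-27632.
8. Bank 10 to 20 master vials in liquid nitrogen after mycoplasma testing and mouse STR profiling.

Work within ten passages of the bank, rechecking copy number because extrachromosomal amplicons can disappear quickly.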